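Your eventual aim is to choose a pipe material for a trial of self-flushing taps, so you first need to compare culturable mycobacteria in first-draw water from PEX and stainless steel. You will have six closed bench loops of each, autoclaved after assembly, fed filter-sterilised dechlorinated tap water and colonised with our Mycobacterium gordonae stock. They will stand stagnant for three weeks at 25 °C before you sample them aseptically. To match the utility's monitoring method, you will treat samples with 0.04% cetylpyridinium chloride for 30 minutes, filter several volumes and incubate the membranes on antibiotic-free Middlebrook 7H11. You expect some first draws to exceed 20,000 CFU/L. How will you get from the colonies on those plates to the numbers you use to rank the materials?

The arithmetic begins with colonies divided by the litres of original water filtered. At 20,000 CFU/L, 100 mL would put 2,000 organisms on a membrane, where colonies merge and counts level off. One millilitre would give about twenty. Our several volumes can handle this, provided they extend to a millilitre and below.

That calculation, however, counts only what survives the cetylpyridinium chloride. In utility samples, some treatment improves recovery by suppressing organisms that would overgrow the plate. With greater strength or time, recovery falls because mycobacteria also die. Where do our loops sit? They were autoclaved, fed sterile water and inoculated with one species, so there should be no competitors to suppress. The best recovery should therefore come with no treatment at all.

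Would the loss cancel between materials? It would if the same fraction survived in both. With one stock, one water supply and an identical thirty-minute exposure, that is a reasonable working assumption. Maximum recovery is also unnecessary for our purpose. We chose the treatment so that the numbers would correspond to the utility's monitoring, and a comparison needs the method applied consistently.

The remaining question is whether a colony on these plates can be taken as a mycobacterium. In water from a real building, other organisms might survive treatment and grow on antibiotic-free agar. Our closed, autoclaved loops and aseptic sampling give them no evident way in. Three weeks of stagnation can increase only what we seeded, so even the highest counts need no adjustment for identity.

I will follow the method as planned and take the colonies on countable membranes as M. gordonae. For each loop, I will divide their total by the original volume those membranes received, then rank the materials on mean log CFU/L, with its uncertainty, treating the six loops as the replicates. I will include the usual sterile-water filtration blank. I am confident in this calculation, although how clearly the materials separate will depend on the scatter between loops.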